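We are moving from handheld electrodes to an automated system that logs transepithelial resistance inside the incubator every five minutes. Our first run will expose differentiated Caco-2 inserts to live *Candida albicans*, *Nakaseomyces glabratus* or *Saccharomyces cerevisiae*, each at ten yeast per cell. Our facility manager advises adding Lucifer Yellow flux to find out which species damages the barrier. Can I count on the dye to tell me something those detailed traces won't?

Yes, provided you follow it for seven hours or longer. Dye flux distinguishes high-dose *C. albicans* from your other two species, which early resistance cannot do. All three raise resistance for about six hours, including while *C. albicans* is disrupting junctions, and automated logging will simply record that rise in finer detail.

Load the apical side with 1 mg/mL dye at inoculation. Read basal fluorescence, F, immediately and then hourly, exciting at 425 nm and collecting at 540 nm. With yeast-free inserts as controls, compute 100 × (treated F(t) − F(0)) / (control F(t) − F(0)). A result reliably above 100 means extra leakage. Pair it with a cell-death assay, because dye also crosses where cells are dying.

You cannot count on a negative in the first hours, as the leak only becomes evident at around seven. Set aside extra inserts for that interval, stain them for ZO-1 at two hours, and blot membrane fractions for ZO-1 and occludin at two, four and six. Name the damaging species from those results and the flux together.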